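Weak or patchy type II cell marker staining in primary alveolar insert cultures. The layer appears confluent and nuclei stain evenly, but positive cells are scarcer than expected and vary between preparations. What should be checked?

Check first whether the cells have lost type II identity, which is the likeliest cause. They can drift toward a type I-like or transitional state within days while remaining confluent. Stain a sample at seeding, around day 3 and at harvest for pro-SP-C and HTII-280, alongside a known positive such as lung tissue.

If positives decline and large, flat cells take over, use unpassaged cells, shorten the culture and try Matrigel coating with low serum, 10 ng/mL FGF-7 and 3 µM CHIR99021. Keep seeding density and air-lift timing consistent. Organoids are the fallback for longer maintenance.

If positives are scarce from the outset, suspect the donor or starting purity. Vimentin and KRT5 help reveal fibroblasts and airway basal cells, and HTII-280 enrichment improves the starting population. Fetal cells may simply be immature and often respond to dexamethasone, 8-bromo-cAMP and IBMX.

With fetal human cells in small-molecule expansion medium, also check for an early air-lift. Their type II cells accumulate after confluence and do so better submerged, so try 7 to 14 days before lifting. Timing may vary by lot, so lift when HTII-280 counts level off (pro-SP-C overcounts in these cells).

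If the positive control is also weak, work on the staining, since even nuclei say little about antibody performance. Fix in 4% paraformaldehyde for 10 to 15 minutes, keep membranes wet and titrate the primary overnight at 4 °C. Pro-SP-C needs permeabilization, such as 0.1% Triton X-100, whereas HTII-280 is best stained before detergent and needs a secondary that recognizes mouse IgM.

Image full stacks, since an uneven membrane can make apical staining look patchy. SFTPC qPCR can settle any remaining doubt.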